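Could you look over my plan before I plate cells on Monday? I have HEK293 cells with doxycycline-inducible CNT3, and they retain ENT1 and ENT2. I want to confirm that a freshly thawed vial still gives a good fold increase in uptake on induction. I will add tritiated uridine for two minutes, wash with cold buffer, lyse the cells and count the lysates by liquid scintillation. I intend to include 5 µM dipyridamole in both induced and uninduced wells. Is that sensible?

Yes, go ahead with dipyridamole. It can narrow the ratio when unlabelled uridine is measured by LC-MS/MS, because the control signal rises, possibly through trapping of the cells' own uridine. You are counting tritium, so their own uridine contributes no signal. Every count above counter background comes from the tracer you added, and blocking ENT1 and ENT2 should reduce its entry into uninduced cells.

Treat both groups identically, wash quickly, normalise counts to protein, and divide induced by uninduced uptake. Judge the thawed vial against your own known-good batches.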